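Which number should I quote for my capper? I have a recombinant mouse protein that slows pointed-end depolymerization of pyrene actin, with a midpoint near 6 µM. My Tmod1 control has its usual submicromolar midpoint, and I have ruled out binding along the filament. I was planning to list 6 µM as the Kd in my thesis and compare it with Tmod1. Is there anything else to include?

A capper can block growth at concentrations 100 to 250 times below those that slow shrinkage, so yours could still beat Tmod1. Excluding side binding doesn't make 6 µM a Kd. Call it an IC50.

Then add 2 µM pyrene actin to barbed-end-capped seeds preincubated with either protein, covering low nanomolar through micromolar doses. Fit control-normalized initial slopes against dose with a hyperbolic inhibition curve, and quote those midpoints as apparent Kd values beside the IC50s. Don't just divide your number by 100, because that behavior is known from only one family in vitro.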